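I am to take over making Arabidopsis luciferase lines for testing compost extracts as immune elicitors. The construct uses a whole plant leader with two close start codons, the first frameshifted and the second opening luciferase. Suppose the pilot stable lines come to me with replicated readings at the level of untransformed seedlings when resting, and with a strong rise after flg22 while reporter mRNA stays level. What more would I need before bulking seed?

A snap verdict that this construct needs rebuilding would confuse a risk of the design with a fault in these plants. I know why I would be tempted. The PI4KIII β1 leader, given only a frameshift, expresses its payload at rest in agroinfiltrated Nicotiana benthamiana. There I would pair the frameshift with both a strong Kozak context at the first start and a 15-nucleotide spacer.

But the purpose of those additions is to lower resting expression, and on these assumptions mine is already indistinguishable from that of seedlings with no luciferase. The readings also come from stable Arabidopsis, which is exactly where I will test the extracts. The strong flg22 response rules out a dead reporter, and the steady mRNA supports control at translation. New cloning and transformation would take months and leave me with no useful gain.

I will keep the frameshift-only construct, choose a line that behaves consistently and bulk its seed. Each plate of compost extracts will get the usual mock and flg22 controls.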